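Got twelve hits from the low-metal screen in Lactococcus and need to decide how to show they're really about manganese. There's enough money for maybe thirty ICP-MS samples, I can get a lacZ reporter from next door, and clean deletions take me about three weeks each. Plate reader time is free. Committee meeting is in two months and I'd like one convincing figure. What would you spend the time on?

I'd build the figure around manganese rescue, backed by clean deletions and cellular manganese for the best two or three hits. I'd skip the reporter for now, because it needs its own validation and ICP-MS answers the first question more directly.

Spend the first ten days on the plate reader with all twelve and the parent. Use washed cells from low-metal precultures, static at 30 °C, with manganese from zero to about 10 µM in half-log steps. Compare separate iron, zinc and magnesium add-backs at non-toxic doses, over three independent cultures. You want mutants that need more manganese than the parent and recover fully with it. Keep any that iron also rescues, and leave iron out of the base, since it can mask a real manganese defect, possibly by substituting in enzymes. The add-backs will show whether that happens in Lactococcus. Order deletion primers for the plausible candidates meanwhile.

Then make the top three deletions in parallel, favouring strong effects in different operons. Build complementing plasmids at the same time. That gives you deletions around week five, with a little room for one to fail. A hit that both metals rescue needs independent evidence. If you can borrow a manganese importer mutant, make that deletion in it too and look for a stronger defect relative to that parent.

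In week six, spend 24 ICP-MS samples on the parent and three deletions, at low and replete manganese, in biological triplicate. Use the other six for media, digestion blanks and an early pilot to check how much biomass you need. Pick a low dose at which the mutants still grow, harvest at matched exponential OD, wash cold with 1 mM EDTA and then metal-free buffer, and normalise to protein or dry weight. Book the slot now and ask for iron and zinc too, which usually cost little extra.

The figure would show the rescue pattern for all twelve, dose responses for the deletions and complemented strains, and cellular manganese. Low content suggests an uptake defect, while normal content with manganese rescue suggests a greater need for manganese or poor use of it, so either result is useful.

If the deletions stall, run ICP-MS on the original mutants and complement those. The reporter becomes worthwhile if your best hit looks like a regulator, or has normal manganese content, where a stronger starvation signal would support greater demand.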